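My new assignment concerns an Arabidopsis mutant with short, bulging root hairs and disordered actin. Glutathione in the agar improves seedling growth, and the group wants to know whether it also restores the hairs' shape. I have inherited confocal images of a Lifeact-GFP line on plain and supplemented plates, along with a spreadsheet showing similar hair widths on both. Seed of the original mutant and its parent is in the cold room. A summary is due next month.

First I must sow the original mutant beside the Lifeact line and compare their hairs in brightfield, with and without glutathione. Tagged and untagged wild types belong on the same plates. Lifeact changes actin dynamics, so it might have eased the bulging in every seedling already imaged. Measuring more of those images could never reveal that, and their disordered actin does not rule it out.

I know of this masking only from limited yeast evidence, so in plants it is just a possibility. More normal hairs in the untreated tagged mutant would point to it.

For each independent sowing, I will take plain-plate width minus supplemented width. The untagged value minus the tagged value estimates the hidden rescue, and I will give its confidence interval. If the tag moves either the starting width or the response, my summary will use untagged plants, with phalloidin for actin.

If those plants grow better but keep their bulges, I cannot blame Lifeact. I would then try a background with impaired glutathione breakdown, including untreated controls, to see whether preserving the molecule uncovers an effect.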